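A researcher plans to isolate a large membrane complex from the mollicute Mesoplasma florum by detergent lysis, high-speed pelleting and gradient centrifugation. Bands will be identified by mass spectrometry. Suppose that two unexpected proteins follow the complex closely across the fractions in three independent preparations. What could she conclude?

One might fear that the bands are merely breakdown products of known subunits, but mass spectrometry settles their identity. A subtler issue is that nothing here digests an exposed wall, and material sheltered from treatment can survive to distort a result. Barriers mislead elsewhere too, as when a culture insert hides lipid transfer, possibly by stopping its carriers.

In Gram-negative preparations, wall shielded from lysozyme apparently strings OmpA-like proteins into particles that mimic partners. The remedy there is detergent first, then lysozyme and EDTA on the resuspended pellet at 37 °C, and another spin.

That artefact requires peptidoglycan, and mollicutes make none. There is no wall to shelter and no fragment to act as a tether. She can read the result in the ordinary way, reporting both proteins as candidate partners on the strength of reproducible comigration. Her purification stands as planned, with no lysozyme step added.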